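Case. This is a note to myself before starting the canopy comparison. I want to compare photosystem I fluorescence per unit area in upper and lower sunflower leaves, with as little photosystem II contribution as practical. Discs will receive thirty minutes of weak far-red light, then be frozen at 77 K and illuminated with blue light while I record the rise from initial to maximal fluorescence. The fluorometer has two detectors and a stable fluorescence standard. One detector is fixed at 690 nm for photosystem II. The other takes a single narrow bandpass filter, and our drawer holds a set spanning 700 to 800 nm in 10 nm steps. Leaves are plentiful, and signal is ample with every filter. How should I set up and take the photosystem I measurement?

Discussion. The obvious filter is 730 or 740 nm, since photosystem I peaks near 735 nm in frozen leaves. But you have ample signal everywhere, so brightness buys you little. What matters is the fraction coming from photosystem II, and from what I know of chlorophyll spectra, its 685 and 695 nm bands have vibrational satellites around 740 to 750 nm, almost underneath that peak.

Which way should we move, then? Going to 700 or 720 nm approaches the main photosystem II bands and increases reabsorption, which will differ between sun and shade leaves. Going longer may help at first, but the photosystem I band is falling too. If photosystem II has the more persistent tail, contamination will pass through a minimum and then worsen. Peak positions say little about tails, so we need a measure of purity in your own leaves.

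The rise you already record supplies one. Photosystem II fluorescence increases severalfold as its centres close. Photosystem I emission increases much less, through energy passed from photosystem II, and that proportion should be about the same across its band. Differences between filters in the ratio of variable to maximal fluorescence should therefore track direct photosystem II light.

Measure that ratio with each filter from 720 to 800 nm, using fresh replicate discs from both canopy levels after the same far-red treatment. Fit the filter at the minimum and keep it for the whole comparison.

Even that channel is unlikely to be pure. Both the remaining leakage and the transferred energy climb with the 690 nm signal, so record the channels together from each disc's upper face and extrapolate their line to zero at 690 nm. Compare those intercepts per unit area, normalised to your standard, as estimates of photosystem I's own fluorescence.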